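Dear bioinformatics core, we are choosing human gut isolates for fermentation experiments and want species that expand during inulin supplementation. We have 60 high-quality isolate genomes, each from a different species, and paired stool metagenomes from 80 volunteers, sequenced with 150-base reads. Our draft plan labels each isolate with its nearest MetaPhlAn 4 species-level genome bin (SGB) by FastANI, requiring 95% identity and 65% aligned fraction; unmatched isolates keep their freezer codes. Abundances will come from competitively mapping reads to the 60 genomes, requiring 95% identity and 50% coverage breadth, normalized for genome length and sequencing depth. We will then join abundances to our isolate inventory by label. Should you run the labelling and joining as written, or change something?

We start with 60 genomes, each tied to a tube in the freezer. FastANI either gives a genome an SGB name or leaves its freezer code, so no isolate drops out at labelling. The identity and aligned fraction thresholds are reasonable for species assignment, and high-quality assemblies should seldom miss them through incompleteness.

Next we follow the reads, which go to those same 60 genomes. If we were taking abundances from MetaPhlAn profiles, an isolate with only a freezer code would have no matching row and could vanish at the join. Here it collects reads like any other reference and carries the same label in both tables. Even an imperfect name leaves the measurement attached to the right tube. Two isolates sharing one SGB would muddle that, but SGBs are roughly species-sized and we have one isolate per species, so there is little reason to expect it.

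What do we lose during mapping? Reads from species outside the collection mostly stay unmapped, which is acceptable because we can only ferment what we hold. Close relatives may contribute some reads, but the identity cutoff limits that, and requiring half the genome to be covered stops a few conserved genes or mobile elements from creating a false presence. Competition also keeps shared reads from being counted in full for several isolates. Very rare species will fall below the breadth cutoff, an ordinary detection limit that the labels do nothing to worsen.

Finally, normalization gives us relative abundances that we can compare within each volunteer, and the join returns each one to the isolate whose genome produced it. Nowhere do we depend on an outside table recognizing our names.

We should run the labelling and joining as written. We can be confident that matched and unmatched isolates alike will reach the inventory with their own abundances.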